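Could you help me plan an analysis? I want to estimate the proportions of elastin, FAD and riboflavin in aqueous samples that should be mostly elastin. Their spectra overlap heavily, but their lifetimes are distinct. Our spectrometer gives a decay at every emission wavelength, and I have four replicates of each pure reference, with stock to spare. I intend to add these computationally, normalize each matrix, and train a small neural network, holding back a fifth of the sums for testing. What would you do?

Use that spare stock to make real test mixtures, and change the normalization. A network given matrices scaled as a whole can ace your held-back sums yet lose a minor component in real samples. The intensity pattern across wavelengths is probably what misleads it, and decay shapes alone can suffice.

1. Correct the background, keep 10 ns from each decay's peak, and bin to 100 ps and 1.02 nm.
2. Divide each reference by its concentration, then sum in fraction steps of 0.1 across all replicate combinations.
3. Only then drop the channels that are dim in your data and scale every remaining decay to a height of 1. Process real samples identically.
4. Also train with whole-matrix scaling, and try both scalings with and without dim channels.
5. Compare all four on three to five known mixtures, including one with a minor component and one where elastin is not dominant. Cross-check with brightness-corrected lifetime phasors, which are approximate.

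Step 3 has worked for elastin-rich mixtures on one spectrometer, so confirm your winner on a fresh mixture. Adopt step 3 unless whole-matrix scaling proves accurate across your working range.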